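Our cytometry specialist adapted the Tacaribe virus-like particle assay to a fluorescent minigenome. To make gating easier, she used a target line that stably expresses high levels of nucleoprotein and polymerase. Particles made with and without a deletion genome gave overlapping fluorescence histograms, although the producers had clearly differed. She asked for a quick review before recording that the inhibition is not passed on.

Use the untransfected parental line for the main measurement, provided its fluorescence clears the polymerase-free producer control and tracks supernatant dilution. Abundant replication proteins can obscure interference despite reduced minigenome packaging, and a stable line can be expected to share that risk with transfected cells. That extension is untested, so run both lines side by side. Within each, divide background-corrected mean fluorescence of all live cells with the deletion genome by that without it. A low ratio confined to parental cells means the helper line was hiding the effect.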